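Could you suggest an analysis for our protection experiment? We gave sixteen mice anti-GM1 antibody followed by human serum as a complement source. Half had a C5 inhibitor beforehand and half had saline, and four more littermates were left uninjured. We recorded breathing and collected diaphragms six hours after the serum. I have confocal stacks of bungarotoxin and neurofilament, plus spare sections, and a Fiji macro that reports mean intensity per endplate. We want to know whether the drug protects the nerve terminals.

Make your primary outcome the percentage of terminals with continuous branching. At this stage, injured neurofilament can break apart while remaining in place and staining brightly. Your macro would count those remains as preserved nerve and could miss the drug's entire effect.

1. Examine some injured and uninjured tissue first, and fix your criteria with reference images. Evidence for this pattern is limited, so confirm it in your mice. If the stain simply vanishes, your macro is adequate.
2. Code the files and pick at least 100 endplates per mouse using only bungarotoxin.
3. Call each terminal normal (continuous, well-defined branches), fragmented (disconnected pieces, however bright) or absent (background only). Trace doubtful gaps through the stack.
4. Calculate 100 × normal / (normal + fragmented + absent) per mouse, and use mice as replicates. Fragmented terminals always count as injured.
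5. Report all three categories, with intensity secondary.

The littermates should score overwhelmingly normal, and a second blinded reader should agree. Use the spare sections to confirm similar antibody binding, then compare your scores with C3c, membrane attack complex and breathing.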